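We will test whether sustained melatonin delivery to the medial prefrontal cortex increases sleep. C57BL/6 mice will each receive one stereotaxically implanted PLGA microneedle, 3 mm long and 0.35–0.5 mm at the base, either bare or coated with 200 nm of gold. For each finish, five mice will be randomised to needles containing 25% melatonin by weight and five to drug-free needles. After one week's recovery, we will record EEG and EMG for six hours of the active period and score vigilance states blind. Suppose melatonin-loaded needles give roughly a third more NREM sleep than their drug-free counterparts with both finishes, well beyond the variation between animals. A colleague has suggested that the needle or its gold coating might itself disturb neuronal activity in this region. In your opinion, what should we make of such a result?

Your colleague is right that a needle this size will injure cortex and provoke gliosis. Sleep scoring was developed on intact brains and assumes that slow waves with low muscle tone mean sleep, whereas injured cortex can produce slow waves during waking. However, your drug-free mice have the same injury, polymer and coating. To explain a one-third increase, the disturbance would have to be much greater with loaded needles, under both finishes. Loading may alter swelling or erosion somewhat, but that much is unlikely, and EMG helps identify waking. Gold cannot be the cause, since bare needles show the effect too.

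Delivery also relies on drug getting out, and intact gold is a barrier. An equal effect with coated needles suggests that melatonin escapes through cracks or an uncoated base, which is plausible for a 200 nm film on swelling polymer. That matters if you intend the gold as a seal, and residual drug in retrieved needles would settle it.

I would take the result as good evidence that melatonin from these prefrontal implants increases active-period NREM sleep. The implant may shift baseline sleep, but your comparison already allows for that. Claiming that melatonin acts specifically in this region would need an implant elsewhere, because it diffuses readily.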